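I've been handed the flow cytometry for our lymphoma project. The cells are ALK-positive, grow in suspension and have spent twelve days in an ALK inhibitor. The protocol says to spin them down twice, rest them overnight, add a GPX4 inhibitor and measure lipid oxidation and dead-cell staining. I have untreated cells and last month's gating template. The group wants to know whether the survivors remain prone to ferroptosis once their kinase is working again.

The question assumes a working kinase, but spinning only guarantees that I have changed the medium. ALK suppression can last beyond an overnight rest with alectinib. I have no evidence either way for our compound and cells, so I could be running a combination experiment unknowingly.

I'll take aliquots after our actual spins, on days 0, 1, 3, 7 and 15, and whenever I dose or acquire. I'll blot for phospho-ALK over total ALK, including untreated cells and survivors left on drug. After subtracting the on-drug ratio from both the washed and untreated ratios, I'll divide the first difference by the second. I want a value close to one. Our phospho-ERK flow antibody is tempting, but other receptors can drive ERK with ALK silent.

I can't just rest everything for a month, because tolerance wears off. At first recovery I'll run the GPX4 inhibitor with and without the ALK inhibitor and retest tolerance. Death without it would support independence. If both traits have gone, I'll report that we can't tell.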